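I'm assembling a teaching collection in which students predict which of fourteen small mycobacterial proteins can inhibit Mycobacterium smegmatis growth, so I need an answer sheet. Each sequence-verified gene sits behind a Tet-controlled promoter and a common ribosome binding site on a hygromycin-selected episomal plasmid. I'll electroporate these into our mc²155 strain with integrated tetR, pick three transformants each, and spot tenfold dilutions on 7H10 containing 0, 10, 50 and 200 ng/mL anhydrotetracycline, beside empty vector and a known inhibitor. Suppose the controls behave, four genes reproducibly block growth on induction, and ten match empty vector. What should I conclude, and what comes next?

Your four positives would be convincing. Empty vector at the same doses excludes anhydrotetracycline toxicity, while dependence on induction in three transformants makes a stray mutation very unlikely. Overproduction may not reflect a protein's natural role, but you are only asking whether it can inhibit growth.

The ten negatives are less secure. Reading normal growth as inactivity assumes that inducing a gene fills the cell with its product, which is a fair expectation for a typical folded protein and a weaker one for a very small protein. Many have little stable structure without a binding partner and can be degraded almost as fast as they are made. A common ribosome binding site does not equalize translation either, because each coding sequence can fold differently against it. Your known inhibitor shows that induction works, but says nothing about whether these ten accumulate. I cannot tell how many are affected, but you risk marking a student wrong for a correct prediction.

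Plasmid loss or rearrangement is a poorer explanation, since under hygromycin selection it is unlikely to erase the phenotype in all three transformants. All ten negatives also share a host that makes TetR, so it is worth asking what would happen with no repressor at all. A dose of 200 ng/mL sounds sufficient, and nothing on paper would tell you otherwise. It has been found only by experiment, and the evidence is still thin, that such induction can fall short of unrepressed expression, leaving a real inhibitor below the amount it needs. Extra inducer is not a dependable cure.

You can check with the plasmids you already have. Introduce equal amounts into one batch of TetR-free mc²155, including empty vector and the known inhibitor, and count hygromycin-resistant colonies. Transform the TetR strain in parallel so that a bad preparation cannot pass for toxicity. An inhibitor should repeatedly give at least a hundredfold fewer colonies than empty vector in the repressor-free host alone.

Enter the four now, and add any revealed this way. Only then grade the remainder as showing no inhibition at the expression obtained, which allows for poor translation or rapid degradation.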